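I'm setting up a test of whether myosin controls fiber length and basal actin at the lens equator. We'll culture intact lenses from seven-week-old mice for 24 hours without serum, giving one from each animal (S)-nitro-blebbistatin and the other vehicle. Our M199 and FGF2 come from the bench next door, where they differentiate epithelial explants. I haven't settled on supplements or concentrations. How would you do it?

Variation between mice is the usual concern, and your paired design already deals with it. The harder choice is how much to give of a factor that both supports the tissue and regulates your readout. With too little, controls drift one way, and with too much they drift the other. A recipe built to trigger a new cell state won't locate the middle.

For you, leaving out FGF2 would deform the hexagonal tips and produce extra protrusions and stress fibers. Copying your neighbors would probably erase normal lamellipodia, and could make a real drug effect seem absent.

Intact mouse lenses stay near normal for a day with about 1 ng/mL FGF2, roughly a hundredth of the explant dose. Even 5–25 ng/mL suppresses protrusions further and packs tips more closely. Supplement M199 with 0.1% BSA, 2 mM glutamine and antimicrobials, then add 10 µL of 1 µg/mL FGF2 per 10 mL for both groups. Start nitro-blebbistatin at 40 µM, because 50 makes fibers look abnormal, and match DMSO at no more than 0.2%.

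These figures come mainly from qualitative imaging, so check your batch against freshly fixed lenses. Spikes in the hexagonal zone suggest too little FGF2, while compressed tips and missing posterior lamellipodia suggest too much. If you see either, compare 0, 0.5, 1 and 5 ng/mL and use whichever best matches fresh tissue.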